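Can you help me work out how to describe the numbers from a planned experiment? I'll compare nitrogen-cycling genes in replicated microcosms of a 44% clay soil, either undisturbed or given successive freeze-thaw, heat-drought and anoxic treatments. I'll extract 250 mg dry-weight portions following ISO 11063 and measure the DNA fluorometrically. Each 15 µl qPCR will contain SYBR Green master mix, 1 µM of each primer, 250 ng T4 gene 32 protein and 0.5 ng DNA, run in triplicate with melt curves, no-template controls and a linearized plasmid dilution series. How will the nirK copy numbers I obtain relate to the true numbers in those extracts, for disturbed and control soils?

qPCR counts templates by comparing the cycle at which a sample crosses a fluorescence threshold with the same point for known standards. The count is accurate when soil DNA and plasmid amplify with similar efficiency. Linearizing the plasmid avoids the overestimation that supercoiled standards can cause, while melt curves and no-template controls reveal nonspecific signal and contamination.

With soil, the natural question is whether co-extracted humic substances will slow amplification and lower the counts, perhaps unequally between treatments. That requires enough of them to reach the reaction. Extracts like yours typically contain very roughly 10–50 ng of DNA per µl, so 0.5 ng represents only 0.01–0.05 µl of original extract, diluted several hundredfold or more in 15 µl. You are also adding T4 gene 32 protein, which relieves humic inhibition. Even if disturbance halved the DNA yield, doubling the extract needed, carryover would remain very small, and both groups start from the same soil. Inhibition is therefore unlikely to shift either the counts or the comparison appreciably.

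Your values should be close to the true numbers of nirK copies recognized by your primers, in disturbed and control extracts alike. Expect ordinary qPCR uncertainty, roughly 10–30% between technical replicates, with any error in the standard's concentration shared by both groups. Treatment differences that stand out from the variation among microcosms can be read as real differences between the extracts.

I would describe the results as "nirK gene copies per ng of extracted DNA, quantified against a linearized plasmid standard," and name the primer pair. Divide copies per reaction by 0.5 to obtain that figure. For copies recovered per gram of dry soil, multiply it by the total ng extracted and divide by 0.25 g.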